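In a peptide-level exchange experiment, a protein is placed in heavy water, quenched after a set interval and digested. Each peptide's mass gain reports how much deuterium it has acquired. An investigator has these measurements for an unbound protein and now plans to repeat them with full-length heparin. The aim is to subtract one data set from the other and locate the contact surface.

Approximately, uptake reduction = bound fraction × contact protection + clustered fraction × indirect protection. Saturation maximizes the first term, but long chains recruit multiple proteins, so the second can dominate even at 1:1, while peptides disappear. Limiting heparin sacrifices occupancy to keep protection local.

Accordingly, set chain molarity to protein molarity divided by five, and compare with half-equimolar heparin and none. Sample within 30 seconds, before transiently bound proteins exchange while free. Titrate to the minimum giving reproducible local protection and good coverage. Five is an empirical starting value with mixed support, so confirm it in deuterated samples.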